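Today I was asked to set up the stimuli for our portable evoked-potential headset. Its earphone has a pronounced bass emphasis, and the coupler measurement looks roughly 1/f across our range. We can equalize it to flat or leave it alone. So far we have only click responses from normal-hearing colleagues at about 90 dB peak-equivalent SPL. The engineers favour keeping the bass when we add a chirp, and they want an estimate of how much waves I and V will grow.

What matters is the spectrum reaching the ear, so this earphone effectively gives me a pink stimulus. I can see the appeal, since the apex has the most timing spread to correct. I could even shift our click data to forecast a gain, but that would assume every region keeps its amplitude.

At this level the base won't. It responds to strong bass as well as to its own frequencies. A click delivers both together, whereas a chirp sends the bass ahead, which probably desynchronizes the two responses at the same place. More bass means more loss, perhaps a third in the top band against a few percent with a flat spectrum. The apex should gain around 40% either way. So I expect equalizing to give the greater chirp benefit, even for wave V. Unequalized, wave I may not grow at all.

Here is how I'll find out.

First, I'll build a click and chirp for each earphone setting, confirming equal energy and magnitude spectrum within each pair on the coupler. The chirp will compensate 4.54 × f^(−0.436) ms, with f in kHz.

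Next, I'll record all four at our working level, unmasked and with spectrally matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz. Subtracting adjacent conditions gives me bands for chirps as well as clicks, which is the part I must not skip.

Then I'll line up each pair and integrate absolute amplitude at roughly 2–5 ms and 5–9 ms, allowing for our latencies. I'll bootstrap 100 × (chirp − click)/click across people. Synchronization alone cannot make that negative. The band pattern should also explain the unmasked totals.

If someone proposes retuning for wave I, I'll first see whether the I–V interval declines steadily with band frequency and whether average wave-I alignment beats wave-V alignment. I doubt either will. Personal alignment might help, but it must survive held-out trials, because noise lines up too.

My expected sizes rest on little evidence, so I'll promise nothing for this headset until it is measured, and nothing for quiet levels or impaired ears.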